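Osmotic fragility tests are used to reveal whether a drug has drawn water out of red cells. With Yoda1, half an hour suffices in saline, but culture medium requires about six hours, probably because it contains less calcium. Earlier samples agree nicely and show nothing.

Droplet assays on purified proteins can mislead likewise. Weakly associating variants may condense only overnight, probably through slow nucleation, so a same-day inspection finds clear solution. In neither field can repetition rescue a premature observation.

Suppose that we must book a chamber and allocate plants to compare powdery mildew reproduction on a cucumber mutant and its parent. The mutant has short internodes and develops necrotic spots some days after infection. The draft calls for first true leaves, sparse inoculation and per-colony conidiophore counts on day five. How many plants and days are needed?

Replication helps only if the effect exists by the scoring day. Necrosis here corresponds to the tardy water loss or condensation, and until it arrives the fungus may grow unchecked. More plants could simply make a false negative more convincing.

In Arabidopsis, resistance associated with late necrosis can escape the sparse, early assay, probably in part because light inoculation delays lesions. Cucumber may differ, so first book a pilot comparing both genotypes at 1, 20 and 100 conidia/mm² on days five and seven. Provisionally allow ten plants per genotype at 100 conidia/mm², seven days of infection, a sparse comparison set and an independent repeat. Count conidiophores per mm², and extend the booking if harvest would fall less than three days after lesions appear.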